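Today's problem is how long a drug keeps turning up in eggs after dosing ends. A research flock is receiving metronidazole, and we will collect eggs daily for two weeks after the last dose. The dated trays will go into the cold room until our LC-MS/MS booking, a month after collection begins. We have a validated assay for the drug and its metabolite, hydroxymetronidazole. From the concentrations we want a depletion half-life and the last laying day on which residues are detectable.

Both compounds go on disappearing after the egg is laid, even at 4 °C. Over a month, expect to lose more than half the parent drug and about three quarters of the metabolite. At −20 °C, both keep for that month.

Think about what the cold room would do to our curve. The earliest eggs wait longest and lose the largest share, which flattens the slope and lengthens the apparent half-life. Meanwhile, weak late samples may become undetectable, so the flock seems to clear too soon. Deuterated standards added at extraction cannot account for any of this, and freshly spiked controls will look fine.

So the decisive step comes on each collection day. Homogenise the eggs individually, assay a portion if you can, and freeze the rest at −20 °C in single-use tubes. Freezing next week saves only what survives until next week.

If you are forced to refrigerate, forecast what will be left. For one month, multiply metronidazole by 0.40 and hydroxymetronidazole by 0.25. An egg with 2 µg/kg of each would retain about 0.8 and 0.5 µg/kg. For other intervals, raise each factor to the number of months, remembering that this assumes first-order loss, which is unproven.

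Next, compare both forecasts with your quantification limits. If either is close or below, use solid-phase extraction with a concentration step. Set matrix-matched calibrators, within the validated range, from below the lowest forecast to above the highest starting level.

Then reassay replicate stored portions from the dosed hens against fresh standards, while there is time to change methods. The stored result divided by the initial result is your own retained fraction. You need it because the planning factors rest on limited evidence and may vary with concentration or homogenisation. Never use those factors to correct points on the curve.

Finally, report storage time and temperature for every point. A negative from a long-refrigerated egg cannot establish the day of clearance.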